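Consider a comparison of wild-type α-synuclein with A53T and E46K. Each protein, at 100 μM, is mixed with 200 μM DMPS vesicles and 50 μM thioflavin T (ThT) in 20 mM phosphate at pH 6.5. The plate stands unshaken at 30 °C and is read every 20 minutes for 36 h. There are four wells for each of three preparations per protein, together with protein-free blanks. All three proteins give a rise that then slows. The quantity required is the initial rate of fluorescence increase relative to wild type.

The length of an experiment should follow from the quantity sought. On DMPS vesicles, slow variants can pause for 200–300 h and later become 50 or more times brighter than wild type. A comparison of eventual signals, or a claim that a variant never aggregates, therefore requires at least 400 h of readings, with room for 600 h and structural checks along the way.

Here the quantity is the initial rate. A transition in the second week cannot alter a slope measured on the first day, so the 36 h record is suitable and the ordinary analysis applies.

1. Subtract the mean blank from each well at every time point. Confirm that all wells were read at one gain and stayed within the detector range.

2. Plot the wells individually. Exclude any opening readings disturbed by the plate warming to 30 °C, using the same criterion throughout.

3. Select the earliest approximately straight part of each rise by a common rule. Record any preceding lag separately.

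4. Fit F(t) = a + vt over that window, where F is the corrected fluorescence, a is the intercept and v is the initial rate. Shorten the window if the residuals show curvature. Do not scale traces to their last readings, since the fit needs no endpoint.

5. Average the four slopes for each preparation. Then calculate the mean and standard deviation across the three preparations, which are the independent replicates.

6. Calculate the relative rate as v(variant)/v(wild type), carrying through the uncertainty in both means. Report it with the fitting windows and assay conditions.

Label the result as a relative initial rate of ThT increase, because different fibril forms may give different brightness for the same mass of protein. That answers the question, and no further reader time is needed.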